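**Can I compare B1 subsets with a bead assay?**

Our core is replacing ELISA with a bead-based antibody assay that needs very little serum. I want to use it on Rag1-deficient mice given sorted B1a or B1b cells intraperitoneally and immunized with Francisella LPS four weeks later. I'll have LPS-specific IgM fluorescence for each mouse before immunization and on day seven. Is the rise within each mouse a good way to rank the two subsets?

**Best answer**

It is, provided each mouse still carries the subset you gave it. With this protocol, B1a recipients can finish with a mixture of B1a and B1b cells and about as much specific IgM as B1b recipients. Beads measure the pooled antibody just as an ELISA does, and subtracting a baseline doesn't reveal its source.

Labs have not all found the same thing, so look in your own mice. Keep a few unimmunized, and collect peritoneal cells from everyone at the last bleed. Gate the B1 cells, set a CD5 boundary with an isotype control, and obtain each subset's number by multiplying its fraction of live cells by the live cells recovered.

If the recovered cells resemble the inputs, rank the groups by their rise in signal. If they are mixed, don't award the response to the more numerous subset, since CD5 doesn't record where a cell came from. Try a transfer with a few congenically marked B1b cells added to the B1a input to test for outgrowth, and meanwhile present the bead results by population injected.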